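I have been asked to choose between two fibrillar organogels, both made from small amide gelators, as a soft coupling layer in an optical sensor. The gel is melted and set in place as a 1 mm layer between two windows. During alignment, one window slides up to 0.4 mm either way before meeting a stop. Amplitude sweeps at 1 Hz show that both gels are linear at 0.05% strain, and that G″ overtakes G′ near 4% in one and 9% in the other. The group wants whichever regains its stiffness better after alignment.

First I need to know how far this layer is actually sheared. A recovery test at 100% strain can flatter a fibrillar gel that will later be spread or rubbed. Much of the network probably survives moderate yielding, whereas several hundred percent can leave lasting damage. For that kind of use I would test up to about 700%.

Here the strain is at most 0.4 mm divided by 1 mm, or 40%. The gel sets in place, so installation does not shear it either. The ordinary test at 100% already covers everything it will meet, and I will use that.

I will set each gel on the rheometer and record a stable baseline, G′₀, at 0.05% and 1 Hz. Then I will run three cycles of 10 minutes at 100% and 50 minutes at 0.05%, lengthening the rest for both gels if either is still stiffening. Recovery is 100 × recovered G′ / G′₀, always against the original baseline. I will recommend the gel that recovers more, quoting the strain and timings.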